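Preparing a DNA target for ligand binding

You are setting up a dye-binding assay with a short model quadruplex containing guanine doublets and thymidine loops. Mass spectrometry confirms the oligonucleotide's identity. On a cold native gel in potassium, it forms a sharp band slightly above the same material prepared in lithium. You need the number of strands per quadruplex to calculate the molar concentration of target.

Determine strand number in solution, for the concentration your assay uses, before dividing by two. The arrangement of loops can slow a one-stranded, two-tetrad fold enough to put it behind unfolded DNA, among multistranded forms. Mistaking it for a dimer would double your calculated dyes per quadruplex.

Collect an imino proton spectrum, then transfer the sample into D2O. Expect a two-tetrad monomer to show eight resonances, several beyond 12.0 ppm, that exchange away at once. Multimers resonate chiefly below 11.7 ppm and retain some signal the next morning. The count alone cannot exclude a symmetric dimer.

NMR concentrations promote association, so cut the DNA tenfold in one aliquot and the potassium tenfold in another. Resonances whose share increases belong to monomers. Then run 295 nm melting and cooling ramps at 0.2°C per minute near the gel and assay concentrations. A gap between the ramps suggests multimers, while agreement is only supporting evidence for a monomer.

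These criteria come from unflanked, thymidine-looped DNA in 150 mM potassium. If the band is your only evidence, report binding per strand.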